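Two suppressants, nitric oxide and prostaglandin E2, accumulate when certain adjuvants are left in cultures of mouse dendritic cells and T cells. Block only nitric oxide and the T cells still barely divide. Its contribution becomes clear when prostaglandin production is blocked as well.

Mouse blood stem cells can shrug off inhibitors of interferon signalling in albumin medium, possibly because inflammatory cytokines make up the deficit. In a medium with little inflammation, the same drugs reduce expansion. Each intervention looks ineffective until its surroundings change.

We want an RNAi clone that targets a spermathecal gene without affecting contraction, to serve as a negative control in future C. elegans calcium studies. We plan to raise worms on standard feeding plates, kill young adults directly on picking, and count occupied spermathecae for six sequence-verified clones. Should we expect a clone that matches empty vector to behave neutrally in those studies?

This selection infers harmlessness from an unchanged outcome, which is unsafe wherever a second influence can sustain that outcome. Locomotion may keep embryos moving as prostaglandin keeps T cells suppressed, though this is unproven. The chosen clone may well be neutral, but it could carry a defect that distorts every later comparison.

A knockdown with normal occupancy in freely moving worms can fail most transits, with abnormal calcium signals, under immobilization. Because the suspected help is mechanical, test by restraint.

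1. Treat clones that raise occupancy as possible regulators, and film the others before calling any neutral.
2. Mount live young adults expressing GCaMP on 5% agarose with 0.05 µm polystyrene beads.
3. Record ten first ovulations per clone at one frame per second, for up to 30 minutes.
4. Accept a clone only if completion, timing and calcium resemble identically mounted empty-vector animals.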